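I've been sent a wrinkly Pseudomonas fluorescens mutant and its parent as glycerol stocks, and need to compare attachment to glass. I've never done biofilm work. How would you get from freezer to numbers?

I'd use crystal violet staining in glass tubes.

1. Streak both stocks, without thawing, onto LB agar. Grow for two days at 28°C and check morphology.
2. Grow three colonies per strain separately overnight in shaken LB.
3. Vortex well, since wrinkly cultures clump, and dilute 1:100 into 2 mL LB in new borosilicate tubes. Include sterile blanks.
4. Incubate undisturbed for 24 hours at 28°C, with caps loose.
5. Remove liquid and floating mats, then rinse gently three times with water.
6. Stain with 3 mL of 0.1% crystal violet for 15 minutes, rinse and dry.
7. Dissolve in 3 mL of 30% acetic acid for 15 minutes and read at 590 nm, diluting if above 1.

Subtract blanks and compare strains across three separate days. Photograph tubes before rinsing, because mats can pull attached cells away.

Some wrinkly mutants accumulate smooth variants even overnight, probably because matrix is costly. Plate dilutions of each inoculum and dispersed biofilm from an unstained spare tube, and report the smooth fractions alongside your readings.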